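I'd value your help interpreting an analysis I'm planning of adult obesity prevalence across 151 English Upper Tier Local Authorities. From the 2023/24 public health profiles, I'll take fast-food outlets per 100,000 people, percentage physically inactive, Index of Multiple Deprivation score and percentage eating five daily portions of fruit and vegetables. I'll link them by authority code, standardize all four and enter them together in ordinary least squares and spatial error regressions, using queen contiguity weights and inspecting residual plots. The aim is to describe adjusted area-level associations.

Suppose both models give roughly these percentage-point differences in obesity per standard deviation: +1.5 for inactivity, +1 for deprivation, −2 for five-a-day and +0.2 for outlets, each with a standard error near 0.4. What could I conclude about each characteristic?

My first concern is that deprivation, inactivity, diet and outlet density overlap, which could make their coefficients hard to separate. But collinearity shows up in the standard errors, so 0.4 already includes its cost. The resulting 95% margins of about ±0.8 are narrow enough to distinguish three coefficients from zero.

I also wonder whether similarity between neighbouring authorities makes that precision misleading. The spatial error model addresses this and gives much the same estimates and errors, so it is unlikely to change the reading.

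Holding the other three characteristics constant, I would conclude that one standard deviation more inactivity goes with about 1.5 percentage points higher obesity prevalence (roughly 0.7 to 2.3), deprivation with 1 point higher (0.2 to 1.8), and five-a-day consumption with 2 points lower (1.2 to 2.8 lower). Deprivation is the least firmly established of these. Outlet density shows no clear adjusted association, at +0.2 (−0.6 to +1.0), although a modest one remains compatible with the data. These results stand as descriptions of differences between authorities, without establishing individual or causal effects.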